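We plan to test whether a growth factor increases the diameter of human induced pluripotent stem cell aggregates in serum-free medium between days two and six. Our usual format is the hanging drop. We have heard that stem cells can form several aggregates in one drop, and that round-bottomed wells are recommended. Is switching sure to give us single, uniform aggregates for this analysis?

The natural first move is to change plates and take uniformity for granted, but that is not assured. Mouse embryonic stem cells in N2B27 form several unequal aggregates per drop and one per round-bottomed well. Even for them, wells are not proven better or more uniform, since seeding number and run variation could contribute to the contrast. Our human cells and medium require their own check.

Before treatment, we will seed equal counted numbers into drops and non-adherent, round-bottomed 96-well plates. At 48 hours we will photograph about ten of each intact, recording every aggregate's diameter. The debris threshold will retain small aggregates, because excluding them raises the mean and narrows the spread. We will report counts per vessel and full size distributions.

The primary outcome will be each aggregate's change in diameter, compared between treatments across independent runs. That requires finding the same object twice, so we will adopt wells as our best bet, once the images confirm one aggregate in each.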